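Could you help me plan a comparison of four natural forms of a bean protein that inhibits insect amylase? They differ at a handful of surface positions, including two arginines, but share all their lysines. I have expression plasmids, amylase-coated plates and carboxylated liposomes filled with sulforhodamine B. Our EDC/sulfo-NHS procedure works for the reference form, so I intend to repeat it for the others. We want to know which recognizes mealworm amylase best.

I would change the plasmids first, so that all four inhibitors hang from the same point. Shared lysines do not guarantee equivalent EDC coupling. Other substitutions probably affect yield or orientation, and a good inhibitor can appear inactive.

1. Add an identical Avi-tag to each form, including the reference, at a terminus clear of the amylase contact surface.
2. Incubate 100 µM protein with BirA, 150 µM biotin, 10 mM ATP and 10 mM magnesium acetate at 30 °C for two hours, then remove all free biotin.
3. Boil and cool a gel sample, add threefold excess neutravidin, and look for a nearly complete SDS-PAGE shift.
4. Divide one purified neutravidin-liposome preparation among the inhibitors.
5. Titrate from about 1–4 nM protein at 1 µM total lipid. Excess can depress the signal, so compare equal molar loadings at or below the peak.
6. Include blocker-only wells for every form.

This readout reflects avidity. The coupling problem is documented in just one protein family, so check any surprising form by SPR with uncoupled inhibitor.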